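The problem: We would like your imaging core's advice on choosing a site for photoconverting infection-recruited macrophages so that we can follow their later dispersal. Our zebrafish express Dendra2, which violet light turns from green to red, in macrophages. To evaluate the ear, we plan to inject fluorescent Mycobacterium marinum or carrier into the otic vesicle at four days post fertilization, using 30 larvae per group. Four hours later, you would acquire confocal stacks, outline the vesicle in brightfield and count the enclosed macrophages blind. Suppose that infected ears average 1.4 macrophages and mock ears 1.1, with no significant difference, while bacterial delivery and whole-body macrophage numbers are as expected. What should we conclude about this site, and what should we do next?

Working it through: Your counts would show little extra entry into the vesicle at four hours, but your decision depends on whether infection draws macrophages to somewhere you can illuminate. Those may be different things.

Failed injections or a shortage of macrophages would explain a flat result, but you have checked both. Injection injury could mask a response by attracting cells in both groups, yet about one cell per ear hardly suggests a strong wound response. Thirty larvae could miss a small difference, although an extra third of a cell would be useless for photoconversion anyway. Four hours may be early, but macrophages generally respond to local bacteria within hours, so I would not start by blaming the timing.

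That leaves the outline. Counting cells inside an injected cavity works when responding cells can readily get in, as in the hindbrain ventricle of a young embryo. I know from zebrafish anatomy, rather than from your data, that by four days the ear is a well-sealed epithelial organ, subdivided by canal pillars, with cartilage developing around it. Inflammatory signals could reach the neighbouring tissue while the macrophages they attract collect against the outer wall. Your brightfield boundary would exclude exactly those cells. Whole-body numbers would look normal because the cells have only moved, and blinding would not help.

I think this is a substantial possibility, though the counts cannot establish it. It matters because macrophages gathered just outside the ear could serve your purpose well, provided you describe them as recruited to the region without assuming that they have touched bacteria.

Do not reject the site yet. Have us recount the existing stacks, still blind, in a fixed shell extending about 50 µm beyond the vesicle, with that width chosen beforehand and wider imaging only if the stacks do not cover it. The mock ears will show how many cells are resident or drawn by the wound. If infected larvae have a clear excess there, keep the ear and photoconvert that surrounding population.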